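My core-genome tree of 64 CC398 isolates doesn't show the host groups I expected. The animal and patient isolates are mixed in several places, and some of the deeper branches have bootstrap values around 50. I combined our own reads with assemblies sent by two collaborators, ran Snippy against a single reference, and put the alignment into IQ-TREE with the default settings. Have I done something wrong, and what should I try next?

Probably not. CC398 moves between hosts often, and patients frequently carry livestock strains, so mixing is expected. Bootstraps around 50 mean those branches are unresolved, so don't interpret their order. I'd check these possibilities, likeliest first:

1. The mixing is real. Annotate the tree with scn, chp, sak, tet(M), spa type and SCCmec. Livestock lineages usually have tet(M) and lack the first three genes, while human lineages tend to show the reverse. Patient isolates with livestock markers inside a well-supported animal clade suggest spillover.

2. Reads and assemblies are behaving differently. Snippy shreds assemblies into artificial reads, so assembly errors become confident SNPs. Colour the tips by laboratory and input type, which is the quickest test. If they cluster that way or the assemblies have long branches, request the raw reads. Failing that, assemble yours and run everything as contigs, remembering that laboratory may also track geography or host.

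3. A few poor genomes are shrinking the core. Check Snippy's core.txt for unusually high unaligned, heterozygous or low-coverage counts, and drop outliers. Use a closed CC398 reference such as S0385 if you haven't already.

4. Recombination is adding conflicting signal. Clean core.full.aln with snippy-clean_full_aln, run Gubbins, and extract the remaining variable sites with snp-sites -c. This matters particularly if you have CC9/CC398 hybrids.

Then rerun IQ-TREE with -m GTR+G -B 1000 -alrt 1000, supplying constant-site counts through -fconst (from snp-sites -C on the full alignment), because SNPs alone inflate branch lengths. Trust branches with ultrafast bootstrap of at least 95 and SH-aLRT of at least 80. Adding 20 to 30 published genomes from Price and colleagues' 2012 study will help identify the known clades, and a close outgroup will root them.

If the deep branches stay weak, collapse them and report the supported clades. There may simply be too few mutations to resolve them.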